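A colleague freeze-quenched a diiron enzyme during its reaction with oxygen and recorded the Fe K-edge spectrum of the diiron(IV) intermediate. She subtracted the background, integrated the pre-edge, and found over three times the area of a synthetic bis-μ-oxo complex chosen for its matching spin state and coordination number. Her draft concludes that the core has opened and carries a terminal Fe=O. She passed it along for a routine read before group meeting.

The integration may be sound, but the conclusion goes too far. Pre-edge intensity comes from 3d–4p mixing, which short, uneven Fe–O bonds promote whether they bridge or not. Distorting a closed core can raise its calculated area about fourfold, into the range of open cores, and matching spin and coordination does not control for this. That figure rests on one computed model, so she should recalculate it for her ligands.

For now, the draft should say that at least one iron is strongly distorted from centrosymmetry. To go further, she should model symmetric closed, distorted closed, and open cores in the protein and obtain two more measurements.

EXAFS gives the Fe–Fe distance, expected near 2.8–3.0 Å if closed and 3.2 Å or more if open. Mössbauer spectroscopy tests whether the irons are alike. A single narrow doublet argues against the distorted closed core, although two doublets would not prove it. If the distance is long, the irons are similar, and an open model also reproduces the pre-edge, she can restore her claim.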